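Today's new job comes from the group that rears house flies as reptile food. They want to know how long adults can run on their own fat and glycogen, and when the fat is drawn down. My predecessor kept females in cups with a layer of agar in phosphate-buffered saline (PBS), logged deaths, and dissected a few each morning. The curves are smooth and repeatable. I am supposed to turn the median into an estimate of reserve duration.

That median measures reserves only if running out of fuel is what killed the flies. Drosophila on PBS agar can die days sooner than their stores require, and repeatable curves would simply repeat that bias. They last longer on the minerals and buffer of the holidic diet, a chemically defined food, reaching about ten days at best at 29°C. Support for this is limited, and I cannot assume it holds for house flies or borrow a correction factor. I need a direct comparison.

1. For each litre, I will autoclave 20 g agar in about 850 mL purified water and let it cool to about 60°C.
2. I will stir in 100 mL sterile buffer holding 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃.
3. Separate stocks will supply 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. All these quantities are from memory, so I must confirm them first.
4. I will bring it to volume and pour, leaving out sugars, amino acids, lipids, nucleic acid precursors and vitamins.
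5. I will divide one batch of mated females among this medium, PBS agar, water agar and a pH-matched mineral version without acetic acid, which otherwise contributes about 10 kcal/L.
6. I will hold density and temperature constant at 65% humidity, change cups every second day, and score deaths morning and evening.
7. A pilot curve will set the dissection schedule, with spare cups to reach day seven or beyond if survival allows. Stopping early could hide late lipid changes.
8. I will assay triglyceride and glycogen in flies close to death before claiming exhaustion.

Step five matters most. If another calorie-free medium keeps flies alive longer than PBS does, the old median understated their reserves. My estimate will name its medium, strain, sex and temperature.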